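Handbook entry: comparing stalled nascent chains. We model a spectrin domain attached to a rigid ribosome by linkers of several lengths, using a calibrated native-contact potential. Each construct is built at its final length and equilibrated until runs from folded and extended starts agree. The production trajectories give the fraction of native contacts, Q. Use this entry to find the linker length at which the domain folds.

Rapid elongation can inflate Q, apparently because residues enter the tunnel faster than the chain diffuses out. These constructs are equilibrated at fixed length, so no residues arrive and the standard analysis applies.

1. Discard the equilibration frames, because they reflect the starting structure.
2. Average Q for each construct, taking errors from independent runs because neighboring frames are correlated.
3. Plot Q against linker length and report the transition midpoint. Read higher Q as greater equilibrium structure, since there is no addition interval to bias it.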